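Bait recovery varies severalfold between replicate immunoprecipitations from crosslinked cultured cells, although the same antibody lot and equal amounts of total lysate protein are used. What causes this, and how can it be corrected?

The likeliest cause is uneven crosslinking, which changes how much bait is solubilised and how much epitope remains accessible. Equal total protein controls for neither.

Standardise cell density, crosslinker volume, time, temperature and quench. Wash away serum, and use fresh reagent at the lowest effective dose. Lyse in RIPA with identical sonication before clearing.

To locate the loss, reverse the crosslinks and blot input, pellet, flow-through, eluate and boiled beads. Variable pellet signal indicates extraction, while variable flow-through from equal inputs suggests epitope masking or uneven bead dispensing. Bait left on beads calls for SDS elution. If total bait differs, check expression.

If masking persists, switch epitope or use a tag. Normalise partners to recovered bait only once the large differences are fixed.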